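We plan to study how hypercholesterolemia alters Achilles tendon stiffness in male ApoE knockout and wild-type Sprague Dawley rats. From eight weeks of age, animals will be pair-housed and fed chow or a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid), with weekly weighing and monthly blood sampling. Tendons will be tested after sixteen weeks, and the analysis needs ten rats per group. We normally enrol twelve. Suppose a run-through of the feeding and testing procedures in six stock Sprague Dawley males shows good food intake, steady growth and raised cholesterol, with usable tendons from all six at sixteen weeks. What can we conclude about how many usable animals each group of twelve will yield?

Getting ten usable rats from twelve allows only two losses per group. Your run-through suggests that the diet is palatable and that dissection and testing work. Six successes cannot establish a low failure rate, but they fit the ordinary expectation that healthy rats will complete this protocol.

Those six were stock animals, however, with functioning ApoE. They can clear cholesterol-rich remnant particles, whereas the knockouts do so poorly. Cholic acid increases cholesterol absorption and suppresses its conversion to bile acids, so knockouts on the Paigen diet face a heavier load with impaired disposal. Their cholesterol could rise far beyond anything in your run-through, bringing a real risk of liver or cardiovascular disease severe enough to cause death or require euthanasia before sixteen weeks, although results on knockout survival with such diets differ between labs.

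The routine sources of loss worry me less. Monthly blood samples are a small burden, males paired young usually remain compatible, and an occasional tendon slipping in the grips is what your two spares are for. Knockouts on chow should have a much milder lipid burden. Illness from the combination of genotype and diet is different because it could affect most of one group together. Adding a few animals would not fix that, and the survivors might be the least affected rats, biasing your stiffness comparison.

Twelve will probably yield at least ten in both wild-type groups and the chow-fed knockouts, but you cannot yet put a number on the Paigen-fed knockouts, and I would not budget on ten. Before enrolling the main cohort, take about six knockout males through the exact diet from eight weeks of age for the full sixteen weeks, with daily welfare checks and agreed humane endpoints. Let the timing of any decline set the duration and enrolment. I am very sure the existing run-through leaves this gap, though serious losses remain a risk rather than a demonstrated outcome.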